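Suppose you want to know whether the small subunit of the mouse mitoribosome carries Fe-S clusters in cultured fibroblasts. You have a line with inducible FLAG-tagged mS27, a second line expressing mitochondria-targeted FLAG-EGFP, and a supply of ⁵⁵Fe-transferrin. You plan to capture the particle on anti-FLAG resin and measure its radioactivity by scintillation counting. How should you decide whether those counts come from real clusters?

The usual approach is to deplete a core Fe-S assembly factor, such as ISCU2, and look for a drop in counts. Its flaw is that the depleted cells accumulate iron. In human mitoribosome pull-downs, counts may rise despite real clusters, possibly because the extra iron aggregates on the resin or binds the ribosome. A tag-only control would miss the latter. Results differ between labs, and the effect is not established in mouse cells, so build a check into the experiment.

1. Give both lines three treatments: mock, siRNA against the core factor, and combined siRNAs against the mouse counterparts of the cluster-ligating subunits mS25 and bS18m. Transfect on days 0 and 3.
2. Add ⁵⁵Fe-transferrin after the second transfection. Induce with 2 μg/ml doxycycline on day 4, and harvest on day 6.
3. Confirm each knockdown, lyse mitochondria-enriched fractions, and perform the pull-downs.
4. Count both lysate and resin, and divide each by input protein. The FLAG-EGFP resin gives the background.
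5. Blot for the bait and its partners to see how much complex you recovered.

Read the core knockdown first. If bait counts fall while background and recovery hold steady, keep the usual test, because contaminating iron can only add counts. If they stay flat or rise while lysate iron or background climbs, that test is uninformative. If nothing changes at all, you need independent evidence before accepting or rejecting the clusters.

Whenever extra iron could be hiding a drop, let the mS25 and bS18m depletion decide. Losing these subunits also impairs small-subunit assembly, so this test links iron to the particle without placing it at particular cysteines. Confirm that lysate ⁵⁵Fe is similar to mock. If it is, and bait counts fall toward background, conclude that the iron is specifically associated with the mouse particle, even if core knockdown raised the counts.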